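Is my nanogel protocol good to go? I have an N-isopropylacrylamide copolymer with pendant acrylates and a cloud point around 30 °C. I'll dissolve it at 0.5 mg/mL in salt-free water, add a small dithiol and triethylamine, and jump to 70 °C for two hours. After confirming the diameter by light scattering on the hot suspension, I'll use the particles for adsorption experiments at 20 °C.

The usual fear without surfactant is gross clumping, but a dilute, salt-free solution is well chosen to limit that. I'd look harder at your acceptance test, which records the first event in a process that needs two.

An early event can proceed perfectly well when the next one stalls, so counting it gives too many successes. Some people's B cells, for example, switch on a signalling protein within minutes of meeting a cytokine, yet barely respond the next day, because a shortened receptor supports the first step and suppresses later ones.

Your early event is collapse, and the later one is crosslinking. You could record a lovely diameter and then study the adsorption of free chains. With acrylated poly[oligo(ethylene glycol) methacrylate], the all-water route can give small aggregates that dissolve on cooling, probably because little reagent gets inside. I can only suspect the same of your polymer.

I'd borrow the route that works for that material. Put polymer (0.5 mg/mL), dithiol (one thiol per acrylate) and catalytic amine together in THF. Drip the fresh mixture into three volumes of rapidly stirred deionized water at 70 °C, vented in a hood, and allow two hours. Then measure size and intensity hot, at 20 °C and hot again. Real nanogels should swell reversibly, while loose aggregates should disappear.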